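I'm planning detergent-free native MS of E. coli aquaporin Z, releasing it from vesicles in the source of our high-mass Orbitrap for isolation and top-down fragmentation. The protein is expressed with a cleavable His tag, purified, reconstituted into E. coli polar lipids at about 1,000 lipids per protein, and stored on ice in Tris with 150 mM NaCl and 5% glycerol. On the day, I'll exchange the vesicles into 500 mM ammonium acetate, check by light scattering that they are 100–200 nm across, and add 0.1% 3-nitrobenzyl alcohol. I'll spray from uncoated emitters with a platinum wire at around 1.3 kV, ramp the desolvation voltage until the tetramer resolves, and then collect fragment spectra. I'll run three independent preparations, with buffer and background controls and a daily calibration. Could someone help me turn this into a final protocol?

The step I would look at hardest is the buffer exchange, because it replaces only the liquid outside the vesicles. A 100 nm vesicle contains roughly 90,000 lipids, or about 20 tetramers if your ratio is per monomer. Its interior, at 150 mM NaCl, holds around 40,000 sodium ions, which is some 2,000 per tetramer. Sodium crosses bilayers very slowly, and aquaporin Z excludes it. Averaged over the sample this is little salt, but it travels in the same droplet as your protein and is released as the vesicle breaks. I can't predict how much will stick, but even a few adducts could spread the signal and complicate isolation and fragment assignment. Your buffer blanks and light scattering would not reveal it.

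Osmotic shock is less worrying, since your storage buffer with glycerol and 500 mM ammonium acetate are both near 1 osmolar. The nitrobenzyl alcohol is about 8 mM and will partly enter the membrane, but that modest dose should mainly help charging and release. Excess activation could split the tetramer, although your voltage ramp already lets you find the window, and the emitter arrangement is conventional.

For the final protocol, purify, cleave the tag, reconstitute and store as planned, but open the vesicles during the exchange. On the day, exchange into 500 mM ammonium acetate, freeze and thaw three times, extrude through a 100 nm membrane, and exchange again to remove the released salt. Confirm the size by light scattering, add 0.1% nitrobenzyl alcohol, and spray at about 1.3 kV on the calibrated instrument. Raise the desolvation voltage to the lowest setting that resolves the tetramer, near 97 to 99 kDa depending on your construct, then isolate a strong charge state and fragment it. Repeat across the three preparations with your planned controls.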